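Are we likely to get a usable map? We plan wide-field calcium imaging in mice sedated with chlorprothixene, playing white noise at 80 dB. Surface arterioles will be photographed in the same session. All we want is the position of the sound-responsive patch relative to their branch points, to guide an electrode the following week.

You'll be looking at vessels under a drug chosen for neuronal recording, and such drugs can silence one response while sparing another. Chlorprothixene can almost abolish evoked dilation while wide-field calcium responses look normal. Labs disagree on this, so anyone measuring dilation should check their controls, and use about 1% isoflurane alone, below the roughly 1.5% where blunting is reported.

For that to mislead you, though, your answer would have to depend on a change in diameter. Your arterioles are only landmarks, and they branch in the same places whether they widen or not. Expect a usable map. Keep your sedation, confirm as usual that the patch repeats across trials, and overlay it on the photograph.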